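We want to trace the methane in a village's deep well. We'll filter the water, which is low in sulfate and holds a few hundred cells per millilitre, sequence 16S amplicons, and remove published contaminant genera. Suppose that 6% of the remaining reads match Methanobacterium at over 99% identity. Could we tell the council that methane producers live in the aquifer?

Most people would first ask whether short reads had been misclassified, but a match that close is ample for recognising a methanogen.

My concern is that "remaining" means only that one screen raised no objection. A test developed for some members of a class can report the others as absent. Endotoxin assays, for instance, pass worm cultures contaminated with mycoplasma, because these bacteria lack the molecule being detected. Your list has a comparable gap, so you could underestimate contamination and attribute the village's methane to DNA introduced at the bench.

You couldn't tell them that yet. The lists were compiled largely from work on bacteria, and miss the methanogens and other archaea that extraction blanks can contain. Neither low sulfate nor a 6% share settles the origin of yours. Sequence field, extraction and no-template controls with the same archaea-detecting primers as the water, and compare exact variants before removing anything. If your Methanobacterium recurs in samples and is missing from those controls, call it a probable resident. Without controls, report its origin as unresolved.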